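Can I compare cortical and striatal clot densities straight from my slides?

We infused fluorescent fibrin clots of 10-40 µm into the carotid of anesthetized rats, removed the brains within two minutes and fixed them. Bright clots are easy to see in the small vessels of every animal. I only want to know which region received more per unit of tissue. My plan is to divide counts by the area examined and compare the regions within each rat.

You can go ahead. Such counts become misleading when rats survive long enough to clear small fibrin clots, which can leave none detectable by 24 hours. Your brains came out within two minutes, leaving almost no time for that, and the visible clots confirm both delivery and a surviving label. Sample the two regions systematically at the same section thickness, divide each count by the area searched, and make a paired comparison with the rat as the unit. Report the result as the initial distribution of clots.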